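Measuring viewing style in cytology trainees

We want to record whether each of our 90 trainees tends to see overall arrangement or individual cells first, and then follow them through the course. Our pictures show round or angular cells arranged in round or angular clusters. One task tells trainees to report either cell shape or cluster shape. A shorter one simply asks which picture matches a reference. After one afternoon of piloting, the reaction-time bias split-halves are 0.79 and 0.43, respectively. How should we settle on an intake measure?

Best answer: Start with matching, and confirm the choice on a second day.

An intake measure has to describe the trainee beyond that afternoon. When people are told which level to report, their bias is consistent within a sitting but shifts between sittings, probably because temporary states influence all the trials together. More trials won't cure this. Undirected matching seems to capture something more durable, so the lower split-half can belong to the better measure.

1. Forecast from the design. Expect retest correlations around 0.3-0.4 for the instructed task and, tentatively, 0.6-0.7 for matching, including its reaction-time score.

2. Mix about 32 free-choice trials, where one option matches the cells and the other the cluster, with 32 trials having a single correct match. For preference, average the choices, coding cluster as +1 and cell as −1. For single matches, subtract median correct cluster time from median correct cell time. Skip accuracy differences and free-choice times, which repeat poorly at this length.

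3. In the instructed task, inspect accuracy at each level, separately for pictures whose levels agree and conflict. Anything below 0.6 may mean that the trainee answered the wrong level.

4. Test twice and bootstrap trainees to get intervals for split-half and retest correlations. Convert each session's split-half h to reliability with 2h/(1+h), then calculate stability = retest/√(reliability₁ × reliability₂). A high split-half with low retest points to temporary states. Retest at or above a low split-half calls for more trials. Even corrected, a short task's split-half is too uncertain to cap retest.

5. Correlate the scores within a session. Matching time bias should agree well with preference, but may be nearly unrelated to instructed bias, so don't swap one task for the other.

Support for matching times is narrow, covering young adults, briefly shown references and interleaved free choices. Cell pictures may behave differently, which step 4 will help you find out.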